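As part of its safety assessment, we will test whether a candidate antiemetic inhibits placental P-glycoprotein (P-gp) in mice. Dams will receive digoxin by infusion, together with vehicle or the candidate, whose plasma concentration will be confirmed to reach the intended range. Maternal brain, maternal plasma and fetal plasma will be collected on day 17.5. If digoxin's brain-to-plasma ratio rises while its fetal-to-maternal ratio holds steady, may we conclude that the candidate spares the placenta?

Review: Underdosing is the usual objection to a negative result, but the planned exposure measurements answer it. The weakness lies in comparing two barriers with one indicator, as though it depended equally on the pump in each. If one barrier lets the indicator circumvent the pump, equal inhibition produces unequal responses, which then pass for selectivity.

In brain, digoxin is tightly controlled by P-gp. In mouse placenta, the pump lies between two syncytial layers, and this narrow, poorly permeable drug probably moves directly from one cytoplasm to the next through gap junctions. The route is inferred, but the insensitivity is clear: even 80% inhibition predicts a fetal rise of only about 30%. A compound that strongly inhibits both barriers could thus be declared to spare the placenta.

The placental arm needs a bulky, lipophilic substrate, and I recommend paclitaxel, for which the same inhibition should roughly triple the ratio. Digoxin can stay for the brain. Infuse paclitaxel subcutaneously to a verified plateau, starting from 3 µg/h for 48 hours, and include a knockout or reference inhibitor group to show that lost activity is detectable. Measure maternal and fetal unbound fractions by equilibrium dialysis in every arm, since altered binding would also move the total ratio. Base any claim of sparing on the unbound paclitaxel ratio, and confine it to mice.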